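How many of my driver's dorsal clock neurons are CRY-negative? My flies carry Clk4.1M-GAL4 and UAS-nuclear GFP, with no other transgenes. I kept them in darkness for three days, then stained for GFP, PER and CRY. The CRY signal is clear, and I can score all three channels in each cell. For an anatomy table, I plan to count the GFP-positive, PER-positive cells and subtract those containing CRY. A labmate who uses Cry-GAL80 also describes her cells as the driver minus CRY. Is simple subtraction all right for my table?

A cell can contain CRY and still make too little GAL80 from a Cry-GAL80 transgene to shut down its GAL4. That matters when someone uses a CRY map to predict which cells a repressor will turn off. Strongly driven cells can escape, so your labmate needs to image her exact genotype beside siblings without GAL80.

Your flies carry only the driver and reporter. Nothing has to be repressed, and you are reading CRY directly in the very cells you count. Simple subtraction is right.

For each hemisphere, count the dorsal cells positive for both GFP and PER, then subtract the number of those same cells that stain for CRY. Follow each nucleus through the stack so that you count it once, and use a consistent criterion for CRY staining. Average the hemispheres within each brain, and report the mean and spread across brains. Label the column as driver-positive clock neurons without detectable CRY, and state the dark treatment, since light degrades CRY. You need no further crosses for this table.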